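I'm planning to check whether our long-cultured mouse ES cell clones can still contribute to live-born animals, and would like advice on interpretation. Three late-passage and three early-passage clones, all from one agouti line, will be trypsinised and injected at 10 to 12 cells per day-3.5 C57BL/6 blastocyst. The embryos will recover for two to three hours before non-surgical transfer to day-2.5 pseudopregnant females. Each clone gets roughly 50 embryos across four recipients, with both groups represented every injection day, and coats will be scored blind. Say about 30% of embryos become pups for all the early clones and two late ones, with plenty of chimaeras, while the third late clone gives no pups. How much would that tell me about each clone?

At 30%, you would expect about 15 pups from 50 embryos, so zero is a large shortfall. Could those transfers simply have failed to take? Embryos in one female share her fate, so the fair calculation uses four recipients. If roughly a quarter to a third of transfers fail outright, all four would fail about 1% of the time or less, or a few percent for this to strike any one of six clones. The other five clones also show that your injection, recovery and transfer procedures work, and mixing the groups across days guards against a bad session. Routine transfer failure is therefore an unlikely explanation.

Cells that had merely lost the ability to contribute would usually leave you with black, host-derived pups. Getting no pups suggests that the injected cells are harming the embryos, although birth counts cannot show whether the loss occurs around implantation or later. A mid-gestation dissection would help if you need the timing.

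All three early clones and the two productive late clones can contribute to live-born animals, provided each has its own agouti chimaeras. Germline transmission would require breeding. The third late clone is very probably defective in a way that prevents embryos from reaching term under these conditions, and I would retire it. That is a finding about that clone, and one failure in three does not establish a general effect of passage number.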